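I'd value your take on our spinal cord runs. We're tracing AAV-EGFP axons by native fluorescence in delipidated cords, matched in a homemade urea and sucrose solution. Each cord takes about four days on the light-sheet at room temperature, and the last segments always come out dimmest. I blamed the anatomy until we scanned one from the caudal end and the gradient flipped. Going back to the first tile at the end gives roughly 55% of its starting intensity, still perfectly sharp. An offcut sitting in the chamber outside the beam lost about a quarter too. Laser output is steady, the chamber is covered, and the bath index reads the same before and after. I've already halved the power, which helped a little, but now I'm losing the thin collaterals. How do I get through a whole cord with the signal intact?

You most likely have two losses: GFP fading in the bath at room temperature, shown by the offcut, and photobleaching on top. If they multiply, each costs roughly a quarter, which explains why lowering power only partly helped.

I'd first add 1% (w/w) EDTP (Quadrol, not EDTA) to your matching solution, since it brightens GFP and slows both losses. Equilibrate in the dark for a day or so, and include it in any mounting agarose and the bath so that it doesn't wash out. Stay at 1%, as high concentrations can distort tissue.

The benefit in your recipe needs checking, so compare offcuts with and without it at matched pH for four days, both dark and illuminated, checking brightness, transparency and size. Recheck the index and monitor pH, since EDTP is alkaline and urea solutions can drift. If fading persists, wash out the urea and try an iohexol medium such as RIMS, buffered to pH 7.5 to 8 and matched to your optics.

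Protection is partial, so restore just enough power to see the collaterals and shorten the run. Crop tiles tightly, use about 10% overlap, avoid oversampling in z, and illuminate from one side where that suffices. Restrict the sheet to the imaged field to limit bleaching of neighbouring tiles. If cutting is acceptable, keep waiting segments in PBS at 4 °C and match each on the same schedule.

If the collaterals remain marginal, stain with an anti-GFP antibody or nanobody carrying a stable far-red dye. Allow one to two weeks, but this is your strongest fallback for thin axons. Revisit a reference tile occasionally to track fading, remembering that correction cannot recover axons lost in the noise.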